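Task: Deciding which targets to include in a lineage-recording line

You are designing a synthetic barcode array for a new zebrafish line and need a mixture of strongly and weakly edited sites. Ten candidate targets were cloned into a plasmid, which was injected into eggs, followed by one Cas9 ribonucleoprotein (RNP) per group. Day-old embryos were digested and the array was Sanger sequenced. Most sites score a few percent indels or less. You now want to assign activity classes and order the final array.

**Assessment.** Do not design the array from these scores. Whole-embryo digests include cytoplasmic plasmid, which is thought to go largely unedited. In that case, the score equals f × nuclear editing, where f is the nuclear share of amplifiable plasmid. A site classed as weak could be heavily edited once it is in a chromosome. Because f is unknown, you cannot rescale the numbers, and rinsing embryos leaves the intracellular plasmid behind.

**Remedy.** Measure again using isolated nuclei. Work on ice and spin at 4°C during steps 2–4.

1. Place 10 pg of plasmid in the one-cell cytoplasm. Inject the yolk separately with about 3 fmol of RNP, twice a genomic screening dose.
2. Dechorionate 20 embryos at 24 hours. Give them three 1 mL washes in 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES (pH 7.6).
3. Disrupt them with a micropestle in 20 µL of that solution. Centrifuge for 8 minutes at 10,000 × g, and reserve the supernatant.
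4. Suspend the pellet in 200 µL of wash solution, and underlay 200 µL of 1 M sucrose in PBS. Centrifuge for 8 minutes at 5,000 × g. Repeat with the resulting pellet.
5. Make the nuclei up to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Digest for 2–3 hours at 55°C with occasional mixing, then heat for 10 minutes at 95°C.
6. Amplify about 600 bp with backbone primers, using 3 µL per 30 µL reaction. Sequence and analyze with TIDE, as ICE can overlook rare indels.

**Before ordering.** Support for this assay is narrow, so run a cloned endogenous site with a reliable guide alongside. Editing confined to its genomic copy suggests cytoplasmic carryover or inadequate RNP. Once that control passes, assign classes from relative scores at equal doses, without treating them as absolute rates for the future line.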